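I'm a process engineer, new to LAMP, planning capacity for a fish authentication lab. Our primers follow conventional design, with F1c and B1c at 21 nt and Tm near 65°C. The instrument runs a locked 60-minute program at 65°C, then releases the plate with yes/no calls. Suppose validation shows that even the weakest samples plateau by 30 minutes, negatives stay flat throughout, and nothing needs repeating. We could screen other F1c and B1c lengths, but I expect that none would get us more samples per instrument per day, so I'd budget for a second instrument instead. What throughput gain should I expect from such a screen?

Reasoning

What sets the daily throughput? It is samples per plate, times plates per day, less any repeats. So I need to see whether primer length can move any of those terms.

Could different F1c and B1c lengths speed up the reaction? They might. These segments fold back to form the loops that drive LAMP, and their length can affect how quickly amplification starts. A conventional design isn't necessarily the fastest. But would a faster reaction release the plate sooner? No. The program is locked at 60 minutes. A sample that plateaus at 20 minutes occupies the instrument just as long as one that plateaus at 30.

Could faster primers rescue weak samples? On your premise, there are none to rescue. Even the weakest finish with half the run to spare. Could they cut false positives or reruns? The negatives already stay flat, and nothing needs repeating. A redesign can't improve on that, and it would need fresh validation.

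Could they fit more samples on a plate? Changing these lengths doesn't alter the well count, the controls or the number of targets per sample. It doesn't shorten loading either. The ceiling stays at 24 plates in 24 hours, and the real figure will be lower once changeovers and staffing are counted.

What if the program could be shortened? That would be a different instrument setup from the one you describe. Even then, the first gain would come from the spare time you already have with the current primers.

I expect zero throughput gain from the screen. I'm very sure of that under your stated conditions, because it follows from the fixed cycle time. Skip the screen, and budget for the second instrument if forecast demand exceeds what one can handle.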